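If dendritic cells sorted from mouse colon stimulate T cells poorly, one might decide that they are simply feeble dendritic cells. Yet the conventional sorting rule also collects atypical macrophages, which carry the same markers and lack the usual macrophage flag. Staining for two further proteins, CD14 and CD26, exposes the mixture.

In general, a definition that works in familiar material can gather unrelated members in new material. Consider a worked case.

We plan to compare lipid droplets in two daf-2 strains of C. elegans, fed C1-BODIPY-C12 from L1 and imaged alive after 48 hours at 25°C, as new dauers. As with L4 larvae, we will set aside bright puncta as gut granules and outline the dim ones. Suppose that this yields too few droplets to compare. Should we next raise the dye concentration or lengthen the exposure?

Before strengthening the signal, examine the sorting rule, which has been borrowed from another developmental stage. When a category quietly absorbs a second population, it swells, and that population appears to be missing. The bright category corresponds to the dendritic cell gate, and droplets to the macrophages hidden within it. We could wrongly conclude that these dauers store little fat.

Here the intruders are actually the majority. In newly formed daf-2 dauers, unlike late non-dauer larvae, the bright structures are predominantly droplets, probably because triglyceride accumulates before dauer entry. The next step is therefore to restore the excluded objects and test their identity. Image the same backgrounds carrying glo-4, which eliminates gut granules, with stage, dye and settings unchanged. If the bright pattern survives, measure it as droplets. If it disappears, measure droplets in fixed, stained animals.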